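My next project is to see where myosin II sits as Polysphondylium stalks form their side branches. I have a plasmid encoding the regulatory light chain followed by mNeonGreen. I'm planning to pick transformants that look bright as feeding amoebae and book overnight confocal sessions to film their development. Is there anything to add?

Add a pilot before booking. Bright amoebae may not predict bright branches: in Dictyostelium Ax4, plasmid fusions ending in mNeonGreen can fade by the slug stage, though labs' results are mixed. That makes your species worth checking.

Image feeding cells and about ten whole branching structures with matched settings, subtracting untransformed background. Look beyond the brightest few cells. If signal persists and localizes properly, proceed. Otherwise, first try Achilles in the same vector and, if the light chain tolerates it, mNeonGreen at the front. Film whichever stays bright and correctly localized.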